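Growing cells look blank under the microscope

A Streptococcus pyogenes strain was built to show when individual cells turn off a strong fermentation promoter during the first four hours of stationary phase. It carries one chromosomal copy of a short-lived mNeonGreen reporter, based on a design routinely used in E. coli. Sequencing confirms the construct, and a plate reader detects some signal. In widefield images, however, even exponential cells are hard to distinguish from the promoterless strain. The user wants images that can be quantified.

Rebuild the reporter with the species' own ssrA degradation tag ending in LDD. Designs borrowed from E. coli commonly end in ASV, which in S. pyogenes can leave enough signal for a plate reader but almost none for widefield imaging. LDD is often assumed to be stable, yet here you can expect visible cells that fade by about half over three hours without synthesis. Few conditions have been checked, so verify visibility against your promoterless strain and measure decay after blocking translation. Read shutdown as gradual dimming over hours.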